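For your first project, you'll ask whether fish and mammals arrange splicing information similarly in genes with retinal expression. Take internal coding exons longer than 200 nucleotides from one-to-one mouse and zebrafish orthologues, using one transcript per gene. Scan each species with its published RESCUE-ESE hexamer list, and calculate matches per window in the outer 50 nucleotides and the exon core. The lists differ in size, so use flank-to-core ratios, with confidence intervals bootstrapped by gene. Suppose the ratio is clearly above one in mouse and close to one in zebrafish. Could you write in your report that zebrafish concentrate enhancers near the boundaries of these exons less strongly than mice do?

Much of the design is sound. Exons longer than 200 nucleotides leave a core distinct from both flanks, one transcript per gene avoids counting shared exons repeatedly, and bootstrapping by gene respects the dependence among exons. Using orthologues also makes it unlikely that you are merely comparing different kinds of genes.

The difficulty lies in getting from hexamer matches to enhancers. You have changed the species and the measuring instrument together, so your sentence requires the two lists to detect boundary enrichment equally well. Taking a ratio cancels a uniform difference in match frequency, which deals with list size as such. It does not cancel a difference in which hexamers the lists contain. RESCUE-ESE candidates are selected statistically, by enrichment in exons over introns and in exons with weak over strong splice sites. Each list therefore reflects its own genome's composition and training data, and its members need not share one positional profile.

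Imagine that both species concentrate the same purine-rich enhancers near their boundaries to exactly the same degree. If those motifs dominate the mouse list, its ratio will be well above one. If the zebrafish list also includes many common coding hexamers that are evenly spread or favour the core, its ratio will be pulled towards one. You would get your result with no difference in enhancer arrangement, and zebrafish could even have the steeper true gradient. Narrow bootstrap intervals would not expose this, because every resample uses the same lists.

You can separate these explanations with the sequences you already have. Scan both species with each list and with the shared hexamers, bootstrapping the species difference over orthologue pairs. If the contrast follows the list, it comes from motif selection. If zebrafish stay flatter with identical motifs, you can report weaker boundary enrichment of predicted enhancers in these exons.

I would not write that sentence from the present analysis, because there is a real risk that you would be attributing to the animals a difference between their lists.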